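Antibody assays for the blood protein ANGPTL3 are often meant to estimate how much is available to inhibit a lipase. Ordinary versions detect apparently inactive single chains as well as the active three-chain form, so they overestimate the working supply.

Calcium precipitation is meant to give the alginate yield of seaweed. With mild extracts, the weighed solid includes plenty of other material, and only composition analysis gives alginate's share. Both methods respond to more than they claim to measure.

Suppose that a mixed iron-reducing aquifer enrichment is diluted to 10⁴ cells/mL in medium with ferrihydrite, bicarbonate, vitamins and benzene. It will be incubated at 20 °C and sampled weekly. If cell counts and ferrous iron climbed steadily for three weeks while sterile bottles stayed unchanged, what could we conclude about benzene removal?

A product common to many reactions cannot be charged to just one without risk of overcounting. Ferrous iron stands where the antibody signal or pellet weight stood, with other electron donors supplying the possible surplus. Sterile bottles miss their biological use, so we could announce benzene removal that never happened.

Dilute nitrate-reducing enrichments can grow and accumulate around 0.5 mM nitrite before benzene declines, probably using vitamins, and accumulate it more slowly during degradation. Whether iron reducers behave similarly needs checking.

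1. Report the result only as growth and iron reduction.
2. Measure benzene by gas chromatography in replicate live and sterile bottles.
3. Include inoculated benzene-free and vitamin-free controls. Similar ferrous iron without benzene would implicate other donors.
4. Claim biological removal only when benzene loss exceeds that in sterile bottles.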